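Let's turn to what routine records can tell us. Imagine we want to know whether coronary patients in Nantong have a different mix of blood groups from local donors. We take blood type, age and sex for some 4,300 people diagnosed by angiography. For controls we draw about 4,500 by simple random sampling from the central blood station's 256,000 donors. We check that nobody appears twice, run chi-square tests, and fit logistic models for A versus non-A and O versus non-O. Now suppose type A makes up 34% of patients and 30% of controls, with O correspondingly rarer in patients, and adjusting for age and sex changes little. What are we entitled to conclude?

Simple random sampling gives every donor the same chance of selection, so it favours no blood group, age or sex. Its precision depends on how many people we draw, and hardly at all on what fraction of the pool they represent.

We might feel uneasy about keeping under 2% of the donors, so let us put a number on it. With 4,500 controls and a type A frequency of 30%, the standard error is about 0.7 percentage points. Our sample should therefore lie within about 1.4 points of the full pool 95% of the time. For the pool really to be 34% type A, our draw would have to be off by nearly six standard errors. Our tests already allow for this sampling variation, and using all 256,000 donors would mainly narrow the interval somewhat.

Including uncertainty in both groups, the four-point difference has a standard error of about one point, giving a 95% interval of roughly two to six points and p below 0.001. The odds ratio for A versus non-A is about 1.20, with an interval of roughly 1.10 to 1.31.

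We can conclude that these coronary patients have a different blood group distribution from local donors, with more A and less O, and that age and sex do not explain it. It is a modest association that does not itself establish cause, and it answers the question we asked.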